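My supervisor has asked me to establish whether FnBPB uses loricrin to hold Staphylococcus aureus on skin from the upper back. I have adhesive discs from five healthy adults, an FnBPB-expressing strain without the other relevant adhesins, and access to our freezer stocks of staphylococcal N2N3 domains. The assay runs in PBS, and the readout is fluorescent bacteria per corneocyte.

Most people would start by coating the corneocytes with FnBPB's own domain. However, that can yield clumps and undiminished adherence even without added zinc, perhaps because bacterial FnBPB grips the coating. I could miss a real ligand.

I'll rely instead on ClfB's domain, which shares loricrin, and run equimolar FnBPB and nonbinding ClfA domains beside buffer. For every disc I'll record both totals and the proportion clumped. Inhibition by ClfB alone would support overlapping ligands. The gripping idea is unproven, so I'll check whether immobilised FnBPB domain catches only FnBPB-positive bacteria.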